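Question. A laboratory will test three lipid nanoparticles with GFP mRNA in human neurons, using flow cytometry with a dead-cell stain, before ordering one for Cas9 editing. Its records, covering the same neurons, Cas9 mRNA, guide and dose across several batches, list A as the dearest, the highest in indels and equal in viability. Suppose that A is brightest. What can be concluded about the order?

Model answer. Autofluorescence from dying cells need not worry us, since the stain allows them to be excluded.

The plan resembles choosing a vehicle by how it carries a substitute. That misleads when the substitute is the only evidence: GFP can rank particles in the wrong order for neuronal editing, probably because the cargoes are packaged, protected or released differently. Ordinarily, dimmer candidates should stay until editing has been compared.

Here that comparison already exists, with the intended cargo in the intended cells, and it favours A. The fluorescence confirms that the current preparation delivers RNA, although its margin says nothing about the margin in editing. The laboratory can order A and proceed without another screen.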